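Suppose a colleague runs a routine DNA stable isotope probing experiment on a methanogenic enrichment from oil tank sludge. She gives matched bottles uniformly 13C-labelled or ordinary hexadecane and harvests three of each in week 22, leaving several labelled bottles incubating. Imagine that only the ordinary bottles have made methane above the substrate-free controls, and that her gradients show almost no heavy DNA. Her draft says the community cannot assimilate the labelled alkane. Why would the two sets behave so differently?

Her draft risks mistaking a late start for an inability to grow. Methanogenic enrichments can degrade labelled hexadecane many weeks later than ordinary hexadecane, and her harvest compared active cultures with inactive ones. The cause of such delays is unknown. Ordinary carbon isotope effects are small, but sensitivity to nearly pure 13C or an inhibitory impurity could be responsible.

She should withdraw the claim, allow extra months, and measure background-corrected methane in the remaining bottles every one to two weeks. She should then harvest any that reach exponential growth and compare them with unlabelled samples from that same phase.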